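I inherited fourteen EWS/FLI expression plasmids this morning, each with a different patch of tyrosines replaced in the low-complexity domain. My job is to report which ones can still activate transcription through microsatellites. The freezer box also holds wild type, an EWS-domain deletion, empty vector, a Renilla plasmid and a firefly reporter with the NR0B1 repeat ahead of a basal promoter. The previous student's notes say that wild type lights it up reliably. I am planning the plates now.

A good wild-type signal doesn't tell me that this reporter treats weakened domains fairly. A mutant could look dead here, reach wild-type levels on the native promoter, and be partly functional in sarcoma cells. Nobody knows how often that happens, so I'll check. I'll clone about 1.6 kb of NR0B1 promoter, keeping the same repeat allele and the start site, and run all fourteen on both reporters at matched protein levels. Retesting only hits would miss those mutants. I'll write "inactive in these assays" only for double failures, and check representatives by knockdown and rescue.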